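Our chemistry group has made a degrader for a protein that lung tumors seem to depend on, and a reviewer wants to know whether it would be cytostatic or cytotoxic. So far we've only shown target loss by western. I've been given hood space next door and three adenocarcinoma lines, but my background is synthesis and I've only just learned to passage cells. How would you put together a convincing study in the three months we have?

I'd build the study around whether cell numbers fall below the starting count, whether cells die, and whether survivors regrow. ATP or MTT assays alone can't separate arrest from killing.

Spend the first three weeks getting a neighbor to coach you, testing for mycoplasma, freezing stocks and finding densities that stay subconfluent for five days, usually 1,000 to 3,000 cells per well in 96-well plates. Fill the edge wells with PBS, and confirm degradation in each line.

Over the next five weeks, test eight or nine threefold dilutions around your DC50, with DMSO constant at 0.1%. Count total and dead cells at dosing, 72 and 120 hours using Hoechst and propidium iodide on separate plates, without washing. Use a live-cell imager instead if one is available. Include staurosporine for killing and, crucially, your analog that can't bind the ligase. Run triplicate wells on three separate occasions.

In the final month, confirm at about ten times the DC50 using annexin V for apoptosis and EdU for arrest. Also wash out the compound, replate equal numbers of live cells and stain colonies after 10 to 14 days.

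A plateau with little death is cytostatic, especially if growth resumes. Net loss with rising death is cytotoxic. Report each line separately, since they may differ.

If a line only arrests, call it "cytostatic in monolayers," since plastic can hide some death responses, such as p53-driven apoptosis. This varies by model and may not apply to your target. To check, have your neighbor help you compare degrader and DMSO in Matrigel, staining intact gels with calcein AM and ethidium homodimer.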